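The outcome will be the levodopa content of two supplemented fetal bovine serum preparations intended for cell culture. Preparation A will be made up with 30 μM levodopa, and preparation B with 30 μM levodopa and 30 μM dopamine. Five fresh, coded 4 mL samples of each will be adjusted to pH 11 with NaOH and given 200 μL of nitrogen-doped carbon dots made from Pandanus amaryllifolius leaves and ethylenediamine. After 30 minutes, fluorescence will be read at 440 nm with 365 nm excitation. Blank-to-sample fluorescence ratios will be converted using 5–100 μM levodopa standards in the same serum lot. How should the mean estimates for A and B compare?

I first need to ask what these dots would recognise in levodopa. At pH 11, its catechol group oxidises readily in air, giving quinones and then melanin-like products. These can quench the dots through binding or electron transfer, and they also absorb at the excitation and emission wavelengths. Dopamine has the same catechol and aminoethyl framework, lacking only the carboxyl group, and it undergoes very similar chemistry within 30 minutes. Nothing in dots made from leaves and ethylenediamine gives me reason to expect strong discrimination between them.

How much response would matter? Dopamine is equimolar with levodopa in B, so even a fifth of levodopa's quenching strength would add about 6 μM, a 20% error. I'd expect a much more comparable response, although differences in charge and oxidation rate could make it weaker or stronger.

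I also wonder about the serum, which fluoresces, absorbs light and has proteins that trap quinones. Standards in the same lot should account for those effects on levodopa, but they contain no added dopamine and cannot correct for it. Bovine serum amine oxidase could consume some dopamine, though it is unlikely to remove most of it from fresh samples, and its initial product still carries the catechol.

I therefore expect A to read near 30 μM and B to read clearly higher, despite their identical levodopa content. If the responses are similar and additive, B would come out at roughly 60 μM, but the exact value needs measuring. I'd run 30 μM dopamine alone and the mixture in the same serum to size the interference. To obtain B's actual levodopa content, I'd separate the compounds by HPLC with electrochemical or mass spectrometric detection, using acid-stabilised samples.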